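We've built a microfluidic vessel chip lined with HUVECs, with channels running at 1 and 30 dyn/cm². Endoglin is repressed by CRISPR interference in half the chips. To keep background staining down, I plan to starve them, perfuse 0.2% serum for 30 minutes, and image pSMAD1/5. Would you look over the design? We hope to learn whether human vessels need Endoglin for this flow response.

Change the perfusate first. Yours carries only around 1–30 pg/mL BMP9, less than the roughly 50 pg/mL that half-activates ALK1 and far less than blood carries. Even in a realistic channel, that makes cells unusually reliant on Endoglin to catch ligand.

Run your main chips unstarved in complete medium with 20% serum, and give static references the same medium. Fix one set after 30 minutes and another after 24 hours. For the long runs, bring the fast channels up through an hour at 2.5 dyn/cm² and half an hour each at 5, 10 and 20. Compare repressed and control cells at matching shear and time.

I would expect equal early signals, then higher pSMAD1/5 without Endoglin at both shears. Your current plan would show a loss and miss that rise. Keep it as a secondary arm, adding BMP9 to some chips to test the explanation. Also perfuse some day-long chips with medium pretreated for 30 minutes with 50 ng/mL ALK1-Fc, which should erase the rise.

These predictions come from a small body of culture work, so let your rich-medium chips decide.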